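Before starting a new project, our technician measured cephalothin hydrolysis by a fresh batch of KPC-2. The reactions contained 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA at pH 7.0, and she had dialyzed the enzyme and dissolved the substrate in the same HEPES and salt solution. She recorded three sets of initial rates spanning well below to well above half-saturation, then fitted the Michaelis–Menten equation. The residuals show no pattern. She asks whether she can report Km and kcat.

Yes, she can report both as fitted. A smooth KPC-2 saturation curve can mislead when the reaction contains appreciable phosphate, which competes with substrate with a Ki of around 7 mM. The customary 50 mM phosphate buffer raises Km severalfold without spoiling the hyperbola. Phosphate can also arrive with an enzyme or substrate stock, and it starts to matter above roughly 0.5 mM in the cuvette.

Her reactions were run in 10 mM HEPES, and both stocks were prepared in that buffer, so there is no source of phosphate. HEPES has an estimated Ki of at least 300 mM for this enzyme, far above the concentration she used. There is no reason to apply a correction or repeat the experiment in another solution.

She should keep the nonlinear fit to v = Vmax[S]/(Km + [S]), divide Vmax by the active enzyme concentration to obtain kcat, and give confidence intervals for both constants. Her report should state the buffer, salt, pH and temperature, as usual. The batch is then ready for the project.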